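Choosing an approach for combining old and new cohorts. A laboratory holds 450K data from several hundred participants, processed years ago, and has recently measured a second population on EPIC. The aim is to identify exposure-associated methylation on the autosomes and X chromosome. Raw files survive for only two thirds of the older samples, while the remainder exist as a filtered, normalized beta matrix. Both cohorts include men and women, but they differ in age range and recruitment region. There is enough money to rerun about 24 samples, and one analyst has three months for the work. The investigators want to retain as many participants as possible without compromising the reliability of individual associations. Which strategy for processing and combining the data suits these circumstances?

Process the data separately and meta-analyse, because platform is confounded with age and region.

1. Reprocess all available IDATs with noob, common QC and recent probe masks, counting exclusions by chromosome.
2. Keep the matrix-only participants as a third stratum. Check whether X survived filtering, and let each CpG use whichever strata measured it. Apply the same masks here, since older SNP lists, notably Chen 2013, can leave X unfiltered for variants that mimic methylation differences.
3. Fit matching models adjusted for age, sex, cell composition and batch, analysing X by sex.
4. Combine estimates by inverse-variance weighting, checking heterogeneity and repeating without the matrix-only stratum.

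Spend the reruns on older samples measured on EPIC, spanning both older strata, sexes and exposure levels. Twenty-four pairs can flag discordant probes but cannot reliably calibrate them all. If legacy betas also exist for samples with IDATs, compare both versions first. Poor agreement would relegate the matrix-only group to supporting evidence.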